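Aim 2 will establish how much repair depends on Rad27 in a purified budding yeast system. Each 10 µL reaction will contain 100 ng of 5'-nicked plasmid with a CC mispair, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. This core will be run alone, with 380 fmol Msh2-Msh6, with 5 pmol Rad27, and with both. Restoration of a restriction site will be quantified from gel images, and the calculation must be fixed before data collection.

The natural first move is to subtract the core-only yield from every lane. We will not, because that background does not persist. It arises from Pol delta strand displacement, which Msh2-Msh6 suppresses by interacting with PCNA, even without binding the mispair. Subtraction would understate Rad27's contribution.

Our molar ratio of Msh2-Msh6 to PCNA trimer is 380/290, or about 1.3. We therefore predict product from the core, almost none after adding Msh2-Msh6, and recovery once Rad27 joins it. The primary outcome will be the yield with both proteins minus the yield with Msh2-Msh6 but no nuclease.

Total cut DNA and mature product will be reported separately. Displacement leaves a flap that slows one fragment, whereas mature product gives both expected sizes. Rad27 can generate normal fragments without Msh2-Msh6, so a complete reaction with a mispair-binding mutant will test whether repair is mismatch-directed.

Finally, we will repeat the reaction containing Msh2-Msh6 and no nuclease with PCNA raised above Msh2-Msh6. Restored product will confirm that the low baseline reflects suppression.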